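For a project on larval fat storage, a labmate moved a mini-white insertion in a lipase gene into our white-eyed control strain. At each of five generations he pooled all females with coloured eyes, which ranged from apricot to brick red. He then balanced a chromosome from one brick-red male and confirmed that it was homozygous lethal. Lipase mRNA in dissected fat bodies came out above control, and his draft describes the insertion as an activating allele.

The draft's conclusion has to wait until he shows that this chromosome carries the lipase insertion. A spread of colours, if it persists among flies of matching age and sex, suggests that two elements separated during the crosses. Pooling kept a mixture, and the final male may have carried only the unintended one. That element could be lethal in its own right. Altered expression is no proof either, because a line without the allele can overshoot control, while an authentic heterozygote may retain about three quarters of normal mRNA.

He should recover each colour as a separate line, especially apricot, returning to the starting stock if necessary. After the founders reproduce, he should test them with one primer in the element and another in the neighbouring lipase sequence. Internal transposon and genomic reactions, plus both parent strains, provide the controls. He should backcross positives until only one carrier colour appears, confirm them again, and remeasure against wild-type siblings. Precedent is too limited to declare apricot correct without that PCR.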